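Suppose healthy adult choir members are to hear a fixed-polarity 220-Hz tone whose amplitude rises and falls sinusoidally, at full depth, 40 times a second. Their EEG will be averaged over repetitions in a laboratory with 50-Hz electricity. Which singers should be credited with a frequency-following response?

Multiplying sinusoids produces sum and difference frequencies, so this sound contains 180, 220 and 260 Hz. Neural locking to any of them qualifies, and none is a mains harmonic here. Testing 220 Hz alone misses the occasional healthy listener who passes only at 260 Hz, although evidence is scant and does not extend to 180 Hz.

Therefore, test all three in the average's spectrum. Tighten the combined rule if separate, matched silence exceeds your intended false-positive rate, and reject peaks that survive clamping the earphone tube. Credit any singer with a remaining pass, naming its frequency.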